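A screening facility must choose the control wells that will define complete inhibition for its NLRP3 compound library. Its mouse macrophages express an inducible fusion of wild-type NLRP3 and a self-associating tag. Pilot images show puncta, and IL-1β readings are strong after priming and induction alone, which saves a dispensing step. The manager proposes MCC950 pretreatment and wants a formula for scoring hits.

Scores follow 100 × (vehicle − sample)/(vehicle − control), so the control must suppress release. Here clustering probably loosens the closed state that MCC950 stabilizes, and the denominator could approach zero despite wild-type sequence and pretreatment. Pilot CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM) beside MCC950, and choose the strongest suppression that spares a trimerized pyrin domain. Resistance alone doesn't imply NACHT bypass, so keep the line if these work and a Walker A mutation silences it. Evidence covers few fusions, making that pilot essential. Also screen nigericin-stimulated wild type, or you may miss MCC950-like hits.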